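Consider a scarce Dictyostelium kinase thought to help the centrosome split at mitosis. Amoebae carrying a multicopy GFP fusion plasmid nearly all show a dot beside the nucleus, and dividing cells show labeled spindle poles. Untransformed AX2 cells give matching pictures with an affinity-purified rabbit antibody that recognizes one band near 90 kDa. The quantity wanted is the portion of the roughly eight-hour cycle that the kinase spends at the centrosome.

Snapshots sample cells at random points in their cycle, so the positive fraction approximates d/T, where d is the labeled duration and T is cycle length. A five-minute visit would label about one cell in a hundred.

However, d belongs to the label. Surplus fusion can stretch it to T. So can an antibody that also binds a permanent 90 kDa protein, an unproven possibility that staining depleted cells would test. Both assays can thus score nearly every cell positive whatever the true duration, and their agreement settles nothing.

Recovering native timing requires a specific label at native abundance. Flank mNeonGreen and a resistance cassette with the final 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Give the fusion no promoter, transform the linearized construct, and confirm replacement by PCR. If it is faint, double the tag while keeping native expression.

Brief visits require movies, so film with red tubulin every 15 seconds and measure d directly. Accept it if growth, development and mitotic duration are normal, calling the kinase "not detectable" at other times.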